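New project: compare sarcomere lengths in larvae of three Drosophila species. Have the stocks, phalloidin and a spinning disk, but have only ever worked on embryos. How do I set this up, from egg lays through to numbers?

I'd compare relaxed fillets from wandering third instars, matching stage because species develop at different rates. Collect four-hour lays and rear 30 larvae per vial at a temperature all three tolerate.

Practise on spare larvae first. Pin them dorsal side up on Sylgard in calcium-free HL3 with 1 mM EGTA, slit the midline, gut and pin flat with consistent, minimal stretch. Fix in 4% formaldehyde for 20 minutes, wash in PBS with 0.1% Triton, stain with about 150 nM phalloidin for an hour, wash and mount interior side towards the coverslip.

Take 40x stacks of muscle 6 in segment A3, using 12 larvae per species across three mixed-species batches. In Fiji, measure across ten sarcomeres, divide by ten and compare per-larva means. Record fibre length too, since bigger melanogaster third instars can have longer sarcomeres. This may not hold everywhere, so plot the two lengths within each species. If they correlate, also compare within a shared fibre-length window, provided sizes overlap.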